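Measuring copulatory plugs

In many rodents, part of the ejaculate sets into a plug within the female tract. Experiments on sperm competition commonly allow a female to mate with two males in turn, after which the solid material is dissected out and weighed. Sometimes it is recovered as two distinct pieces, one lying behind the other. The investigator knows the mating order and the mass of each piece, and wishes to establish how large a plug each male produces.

Position cannot establish ownership. In bank voles, the second male's material can lie on both sides of a clean split, sharing the cervical piece with his rival's. No balance can separate those contributions.

Record each piece's location and mass and their total, but treat both individual masses as missing, and report the number of cases excluded. Obtain each male's plug size from a separate single mating after at least a week's rest. Seminal vesicle mass can substitute, once shown to predict single-male plug mass in the same animals. How often other species produce mixed plugs is uncertain, and checking requires isotope labelling of one male.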